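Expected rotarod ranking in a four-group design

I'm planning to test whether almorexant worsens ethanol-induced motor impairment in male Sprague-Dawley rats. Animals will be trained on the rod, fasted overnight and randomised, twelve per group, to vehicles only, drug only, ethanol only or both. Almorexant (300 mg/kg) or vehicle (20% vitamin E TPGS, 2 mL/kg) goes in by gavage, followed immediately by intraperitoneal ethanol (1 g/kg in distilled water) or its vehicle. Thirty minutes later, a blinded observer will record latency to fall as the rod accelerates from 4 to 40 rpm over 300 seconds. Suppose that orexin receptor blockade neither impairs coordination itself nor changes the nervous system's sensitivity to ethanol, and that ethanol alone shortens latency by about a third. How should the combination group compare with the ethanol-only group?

If almorexant neither impairs coordination nor changes sensitivity to ethanol, the main route I can see to a difference is a change in how much ethanol reaches the brain by testing time.

Could it alter uptake? A large gavaged dose might slow gastric emptying, which would matter for oral ethanol. Here ethanol is injected intraperitoneally, bypassing the stomach, and should be largely absorbed and distributed within thirty minutes. Both ethanol groups also receive the same TPGS vehicle and fast.

Could it alter clearance? I estimate that 1 g/kg gives a blood concentration of roughly 100–130 mg/dL, and that rats eliminate roughly 15–25 mg/dL in half an hour. Even halving elimination from the moment of injection would raise the concentration at testing by only about 10%. That is already a generous assumption, since almorexant must first be absorbed and I have no reason to expect it to inhibit alcohol dehydrogenase strongly. Any realistic shift should be small beside ordinary rotarod variation.

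I also wonder whether the assay could hide extra impairment, but a one-third reduction leaves plenty of room for latency to fall further, so a floor effect is unlikely.

I expect the combination group to perform about the same as the ethanol-only group, with both at roughly two-thirds of control latency. The ranking should be vehicles only and drug only about equal at the top, then ethanol only and the combination about equal below them, with no drug-by-ethanol interaction.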